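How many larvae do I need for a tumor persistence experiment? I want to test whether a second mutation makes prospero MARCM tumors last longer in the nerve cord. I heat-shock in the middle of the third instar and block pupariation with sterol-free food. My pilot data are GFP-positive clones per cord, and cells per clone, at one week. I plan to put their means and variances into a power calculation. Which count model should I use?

A negative binomial model is a reasonable start, but remeasure the pilot first. A week after late induction, many prospero neuroblasts have entered a quiescent-like state and no longer show GFP, although Miranda antibody still reveals them. Your baseline is probably too low, and a mutation that merely preserved GFP would appear to preserve tumors.

1. Induce sparsely, and collect both genotypes at three days and one week. Raise uninduced controls to the same ages on the same food.
2. Stain for Miranda, GFP, DNA and phospho-histone H3, and image each cord completely.
3. Search the Miranda channel without any GFP mask. This is the essential change. Call each unbroken three-dimensional cluster of extra neuroblasts a clone, and count all its cells, accepting nuclear Miranda. Include clusters with no green cells.
4. Remove normal neuroblasts using their solitary, predictable locations in controls. They too become small and grow processes with age, so appearance will not separate them. Give totals with and without uncertain cells.
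5. Calculate f = GFP-positive cluster neuroblasts / all cluster neuroblasts for each genotype and time. GFP scoring misses 1 − f. Never borrow f from another group.
6. Confirm that controls lack clusters and that the two counts match in young, fully labelled clones.
7. Compare ages. Steady Miranda counts with falling f mean label loss, and extensions with scarce mitoses support quiescence. Declining Miranda counts call for direct tests of death and differentiation.

Then base your power calculation on the Miranda counts, with larvae as replicates.

The fading has only been described qualitatively, so no standard factor can repair your old pilot. The cluster definition also lacks independent lineage validation, hence step 6, and misses clones without extra neuroblasts. Finally, keep any animals that metamorphose out of this analysis, because most of their late-induced tumors really do differentiate away.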